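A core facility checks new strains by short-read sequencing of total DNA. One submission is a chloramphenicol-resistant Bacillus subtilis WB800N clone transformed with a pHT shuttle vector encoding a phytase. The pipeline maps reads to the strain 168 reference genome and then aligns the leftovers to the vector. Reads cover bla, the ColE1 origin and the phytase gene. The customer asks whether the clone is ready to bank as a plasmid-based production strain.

Question 1. Does this coverage demonstrate a replicating plasmid?

Answer. It does not. WB800N carries pBR322-derived DNA at ispA, including bla, ColE1, much of tetA and cat split by neo. The 168 reference lacks this DNA, so the pipeline assigns some host reads to the vector. Backbone PCR would mislead for the same underlying reason. The phytase reads show that the gene arrived, but the shared sequences allow it to enter the chromosome along with the resistance marker. How often this happens is unknown, so the clone itself needs testing.

Question 2. What should be done before banking?

Answer. Restreak this clone and several siblings, and process plain WB800N in parallel throughout. Confirm the cassette by PCR over a vector-insert boundary, remembering that this does not locate it. Test growth on neomycin: failure points to replacement of the split cat by the vector's copy, whereas growth leaves integration open.

Then perform the decisive test. Give the cells 30 minutes at 37 °C in 1 mg/mL lysozyme, isolate plasmid DNA, and electrophorese intact and restriction-cut portions beside the input vector. Bank only isolates displaying free plasmid and a complete set of expected fragments that the host lacks. If the preparation is too dilute, recover plasmids in E. coli and digest several, accepting that an occasional circle excised from the chromosome could also be recovered. Check again after production cultures or if output declines.

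Question 3. What else can the reads reveal, and how could the next project be simpler?

Answer. Free and integrated copies can coexist. If that matters, assemble the reads de novo and look for new chromosome-vector junctions relative to the parent. Long shared sequences may require longer reads to resolve. Next time, the customer should preferably choose KO7, which has no vector remnants, and delete wprA if all eight protease deletions are needed.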